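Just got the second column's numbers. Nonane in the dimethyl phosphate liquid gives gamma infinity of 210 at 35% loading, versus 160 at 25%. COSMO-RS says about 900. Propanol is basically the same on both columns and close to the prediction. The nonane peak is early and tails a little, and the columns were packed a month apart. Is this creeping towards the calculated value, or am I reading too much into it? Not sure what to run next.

The rise is probably real, but it doesn't yet support 900. Nonane is barely soluble, so adsorption at the liquid surface adds retention and lowers the apparent gamma, less so at higher loading. Propanol's agreement argues against a loading error or column ageing.

Extrapolating 1/gamma against support mass per liquid mass to zero gives about 430 if your percentages refer to total packing, or about 960 if they refer to support alone. Both are very uncertain from two points.

I'd run these next:

1. Repeat nonane and methane on both columns on the same day, since a small dead-time error matters for an early peak. Lower the flow if they are poorly separated.
2. Vary the injection size about tenfold. If retention shifts, extrapolate to zero size. Tailing can also come from active support sites, which silanized support reduces.
3. Pack columns at about 30% and 40% from the same batches, provided the packing stays free-flowing. Plot net retention volume per liquid volume against reciprocal liquid volume, using equal support masses, and calculate gamma from the intercept.

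If that plot curves or the intercept is indistinguishable from zero, use static headspace or gas stripping. Meanwhile, treat 210 as a likely lower bound. COSMO-RS can be several times off for alkanes, so don't use it as the target. In the related diethyl phosphate liquids, BP-TZVPD-FINE can run far too high for alkanes while getting alcohols right, whereas BP-SVP-AM1 tends to be closer but low, and BP-TZVP lower still. That may not hold for your liquid, so check all three against your adsorption-corrected value.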